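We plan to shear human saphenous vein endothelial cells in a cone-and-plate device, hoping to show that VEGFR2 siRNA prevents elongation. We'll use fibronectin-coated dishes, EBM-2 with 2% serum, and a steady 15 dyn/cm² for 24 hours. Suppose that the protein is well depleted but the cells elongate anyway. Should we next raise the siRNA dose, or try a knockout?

Both options strengthen the perturbation while leaving its context untouched. If cells don't need a protein in a given environment, removing more of it won't uncover the role it has elsewhere.

Your context includes EBM-2, so you could build a knockout and still wrongly rule out the receptor. In HUVECs, VEGFR2 knockdown suppresses elongation and alignment in M199, regardless of growth supplements, but not in EBM-2 with 2% serum, where shear still phosphorylates it. The cause is unknown, and for saphenous cells this is only a suspicion.

Check it first, at your present dose. Compare control and depleted cells in both bases, matching donor, 2% serum and shear, with the switch made four hours beforehand. Include Tie-2 siRNA, which impairs HUVECs in either. If your cells behave similarly, an interaction test should show a larger VEGFR2 effect in M199.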